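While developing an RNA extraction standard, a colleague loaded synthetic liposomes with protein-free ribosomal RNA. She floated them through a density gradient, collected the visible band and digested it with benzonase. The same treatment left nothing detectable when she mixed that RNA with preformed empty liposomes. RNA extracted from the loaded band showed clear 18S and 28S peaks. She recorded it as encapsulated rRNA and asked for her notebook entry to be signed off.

Her interpretation is sound. Ribosomal peaks can mislead when particles are purified from cells, because cellular complexes may share their density and shelter RNA from nuclease. That situation calls for comparison with the equivalent fraction from cells lacking the particles.

Here the ingredients were synthetic lipids and protein-free RNA, so those complexes are absent, and the RNA is digestible when left outside the liposomes. No mock cell preparation is needed. Sign off the entry, and have her quantify the protected RNA per volume of suspension as she normally would.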